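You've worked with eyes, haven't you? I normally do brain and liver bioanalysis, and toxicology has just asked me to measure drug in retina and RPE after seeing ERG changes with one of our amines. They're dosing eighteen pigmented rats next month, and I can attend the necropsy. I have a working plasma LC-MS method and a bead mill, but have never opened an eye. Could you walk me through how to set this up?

I'd collect neural retina and RPE-choroid separately, since clean RPE is difficult to isolate. Amines often bind melanin, and fresh dissection tends to leave pigment on the retina, inflating results. Brief fixation helps the layers part cleanly, usually with little drug loss. Practise on spare eyes, checking separation histologically, and agree with toxicology on one eye per rat, leaving the other for histology.

Formaldehyde can react with primary and secondary amines, so first compare drug levels in fixed and fresh posterior eyecups from a few dosed rats. If recovery is poor, dissect fresh.

Take timed plasma, enucleate and fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. Blot, then under a microscope cut around the limbus and remove cornea, iris, ciliary body, lens and vitreous. Quarter the eyecup, lift out the retina, pick off any pigment, then peel RPE-choroid from sclera. Freeze in preweighed tubes, expecting roughly 10 to 20 mg of retina and a few milligrams of RPE-choroid.

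Bead mill in 200 µL of a solvent tested on melanin-bound drug (try 4:1 ethanol:water with 100 mM ammonium hydroxide), then precipitate with acetonitrile containing internal standard. Use matrix-matched standards, and re-extract a dosed pigmented pellet, because fresh spikes overestimate recovery from melanin.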